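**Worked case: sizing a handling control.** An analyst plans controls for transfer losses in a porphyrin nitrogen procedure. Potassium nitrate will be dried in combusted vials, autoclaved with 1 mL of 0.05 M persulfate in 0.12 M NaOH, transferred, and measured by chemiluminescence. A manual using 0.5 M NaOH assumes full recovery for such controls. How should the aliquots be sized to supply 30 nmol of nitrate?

A recovery figure is being offered for a mixture of different composition. This matters whenever the product must be formed by a reaction that is sensitive to the difference. Dried vanadyl octaethylporphine, for example, is almost fully oxidized by persulfate in 0.5 M NaOH without irradiation, but poorly in weaker recipes, probably because their base runs low.

Such a shortfall requires nitrogen that still needs oxidizing. In these controls it is already nitrate, which dissolves readily and survives the digestion at either alkalinity.

Size them in the ordinary way, one mole for one mole. Dispense 30 µL of 1.00 mM potassium nitrate per vial, process as planned, and compare the blank-corrected result with 30 nmol.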